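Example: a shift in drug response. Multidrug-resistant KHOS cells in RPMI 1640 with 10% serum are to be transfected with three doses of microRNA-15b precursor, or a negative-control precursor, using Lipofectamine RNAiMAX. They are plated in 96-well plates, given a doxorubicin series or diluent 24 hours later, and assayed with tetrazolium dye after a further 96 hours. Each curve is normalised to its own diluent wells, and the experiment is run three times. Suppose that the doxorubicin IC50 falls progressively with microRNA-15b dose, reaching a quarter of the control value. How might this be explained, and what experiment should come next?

I can see two broad routes to a fourfold shift: the cells retain more doxorubicin, or they tolerate its damage less well. The microRNA-15 family can repress WEE1 and BCL2, which would weaken checkpoint arrest or ease apoptosis. Repression develops over roughly one to two days and lasts several, overlapping the drug exposure well.

Could transfection itself sensitise the cells? The control precursor brings the same lipid and RNA chemistry, and acute membrane disturbance should largely subside within the 24 hours before dosing. Provided the control matches the highest RNA and lipid dose, nonspecific stress is very unlikely to leave a fourfold difference.

I also wonder about saturation, since five days allows roughly four or five doublings. Normalisation removes baseline differences, but overgrown diluent wells could inflate the control IC50. With a Hill slope of one, a fourfold error needs their signal suppressed about 2.5-fold in the control alone. That would be conspicuous overgrowth, and is unlikely at a sensible seeding density.

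I would read this as sequence-dependent sensitisation, most plausibly through repression of a checkpoint or survival protein, with WEE1 my first candidate. Next I would blot WEE1, BCL2 and P-glycoprotein across the precursor doses at 24 to 72 hours, then re-express the responsive candidate without its 3′ UTR and repeat the doxorubicin curve. An IC50 returning towards control would implicate that target, and wild-type versus seed-mutant UTR reporters would test direct regulation. If P-glycoprotein falls, I would also measure doxorubicin accumulation.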